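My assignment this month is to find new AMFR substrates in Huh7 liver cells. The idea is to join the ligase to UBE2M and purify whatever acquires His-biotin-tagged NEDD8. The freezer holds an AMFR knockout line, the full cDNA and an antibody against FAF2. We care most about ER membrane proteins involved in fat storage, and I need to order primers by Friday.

My instinct is to remove just the RING, since membrane targets seem to call for a membrane-bound enzyme. With AMFR, though, that fusion can be present in the lysate and barely label anything. The CUE domain, which I would have dismissed as mere ubiquitin-binding machinery, can support labeling even of membrane-anchored FAF2.

So I will order primers for three fusions: CUE alone, CUE through G2BR, and the complete RING deletion. If cloning time allows only one, it will be CUE through G2BR.

Each goes into the knockout with tagged NEDD8, alongside unfused AMFR. I will blot for expression, total conjugates and modified FAF2. The last two decide what advances, because the expected ranking rests on qualitative evidence and its cause is unknown.

Ideally, two active constructs will go through nickel and streptavidin purification, and I will look for AMFR, FAF2 and BAG6 among the hits. CUE might also catch other ligases' ubiquitinated clients, so I want unfused UBE2M and a binding-defective fragment as controls. New candidates will still need binding and ubiquitination tests with intact AMFR.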